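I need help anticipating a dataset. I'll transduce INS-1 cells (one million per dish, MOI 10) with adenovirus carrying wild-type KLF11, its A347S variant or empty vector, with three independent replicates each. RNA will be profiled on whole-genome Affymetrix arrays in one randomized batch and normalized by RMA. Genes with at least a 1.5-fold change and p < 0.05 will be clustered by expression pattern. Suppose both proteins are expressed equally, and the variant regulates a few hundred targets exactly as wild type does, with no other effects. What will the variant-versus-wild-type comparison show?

Let's start with the true difference. If both proteins are equally expressed and regulate the same targets identically, it is zero for every gene. The shared targets cancel, as does the response to adenovirus.

Could the measurement create a difference? We have one randomized batch, and RMA is comparing nearly identical distributions, so systematic hybridization or normalization bias should be small. The single substitution doesn't affect probes for other transcripts.

That leaves chance. With roughly 30,000 probe sets, we could get about 1,500 at p < 0.05, but we also require a 1.5-fold change, or 0.58 log2 units. With a typical replicate standard deviation of roughly 0.15 to 0.2, the standard error of the difference is about 0.12 to 0.16. Our cutoff is then around four standard errors away, so mainly the noisiest probes will pass.

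We should see essentially no difference: a scatter along the diagonal, with a handful to some tens of chance hits that should vanish under false discovery rate correction. Variant and wild-type samples will cluster together, both differing from empty vector by the same few hundred genes. Some borderline targets will pass the cutoff against empty vector for only one construct, so we should judge differences from the direct comparison.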